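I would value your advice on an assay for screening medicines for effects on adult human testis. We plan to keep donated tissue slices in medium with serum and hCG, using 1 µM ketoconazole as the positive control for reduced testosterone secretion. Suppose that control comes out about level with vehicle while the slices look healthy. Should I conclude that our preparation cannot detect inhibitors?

That result would show only that this dose gave no clear suppression in this medium. In fetal human testis explants kept with serum, the same dose reduces testosterone when no hCG is added, and there is tentative evidence that adding hCG can leave the reduction unclear. Laboratories do not all find the same thing, and adult slices may behave differently, so regard hCG as a suspect to investigate.

Before screening anything, allocate replicate slices from at least three donors to four conditions: vehicle alone, drug alone, and each with hCG. Sample near the start and near the end without combining the collections. Then calculate how far the drug lowers testosterone, as a percentage of that donor's vehicle value under the same hCG condition.

Should inhibition be poor in both media, try a ketoconazole dose range alongside a viability check. You will need hCG if your screen is about gonadotropin-stimulated secretion, or if unstimulated output sinks to the quantification limit. Otherwise, if inhibition is clearer without hCG and vehicle slices stay productive, run the screen without it.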